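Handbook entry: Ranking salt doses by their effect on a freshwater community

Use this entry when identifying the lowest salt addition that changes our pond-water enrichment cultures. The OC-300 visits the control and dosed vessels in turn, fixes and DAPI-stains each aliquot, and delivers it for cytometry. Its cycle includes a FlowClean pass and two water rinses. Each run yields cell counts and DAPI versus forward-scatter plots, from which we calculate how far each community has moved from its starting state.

The cells are stained in the same chambers that have just held a protease and detergent. Traces probably outlast two rinses, and neat or 10% FlowClean can alter fingerprints in a way that could be blamed on salt. Settle the wash before ranking doses.

1. **Prepare 1% FlowClean.** Add 5 mL to 495 mL ultrapure water, although the product is sold ready to use. Full strength risks distortion and is scarcely better than water at removing cells.
2. **Wash after every measurement, then rinse twice with ultrapure water.** Include the syringe, cytometer connection and all sample-contacting ports, chambers and tubing, because any of them can retain cells.
3. **Start three to four hours ahead.** Early counts can be unstable. Monitor a pre-fixed reference, as live cells change in buffer. Long stirring can still separate fixed aggregates, increasing counts and reducing scatter.
4. **Measure transfer between samples.** Put about ten alternating pairs of working-density culture and ultrapure water through the whole staining cycle. Calculate carryover (%) = 100 × blank concentration / preceding culture concentration. Expect around 1–4%, and do not set 0.1% as a pass mark. Test available member species individually, since some benefit little from the cleaner.
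5. **Check the fingerprints separately.** Compare them with those obtained by manual preparation and with water-only washing. Low blank counts do not rule out distortion.
6. **Adopt the weakest adequate wash.** It should bring carryover near its minimum and leave patterns within replicate variation. Treat 1% as a starting point, because evidence across instruments and organisms is thin. Repeat the checks for sticky cultures or a different stain or cleaner, and keep the usual maintenance schedule.
7. **Rank doses with the sampling order beside you.** A population remaining at a few percent of its level in the previous vessel may have come from that vessel. Confirm it independently before calling it salt tolerant.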